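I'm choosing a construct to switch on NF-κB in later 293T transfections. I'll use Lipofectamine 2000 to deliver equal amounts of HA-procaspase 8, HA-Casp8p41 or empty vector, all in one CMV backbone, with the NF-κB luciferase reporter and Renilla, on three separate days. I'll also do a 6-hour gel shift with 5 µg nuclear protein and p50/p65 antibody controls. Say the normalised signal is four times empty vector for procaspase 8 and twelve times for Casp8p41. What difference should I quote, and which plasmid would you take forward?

I'd first ask whether the denominator could create this difference. Overexpressed procaspase 8 can activate itself and kill cells, and Casp8p41 can also promote death despite lacking the catalytic cysteine, so Renilla may differ between wells. However, losing transfected cells removes both luciferases, which the ratio largely corrects. To manufacture the whole gap, Casp8p41 would have to depress Renilla about threefold relative to firefly, compared with procaspase 8. That seems unlikely, and the raw counts would flag it. The gel shift also gives me a view of NF-κB activation that is independent of Renilla, although at six hours expression is still building, so I wouldn't expect it to reproduce the reporter ratio.

Next I wonder whether equal DNA gives equal protein. It may not, since the proteins differ in size and stability, and procaspase 8 processes itself. That would matter if I were claiming greater activity per molecule. Here, though, I'm choosing a plasmid to use in the same cells by the same method, so better expression is simply part of its performance. The shorter insert gives slightly more plasmid copies per microgram, roughly 5 to 10%, which is nowhere near a threefold advantage.

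Neither concern changes the choice. I'd quote Casp8p41 as giving threefold higher normalised NF-κB reporter activity than procaspase 8 at equal DNA input, stating the twelvefold and fourfold values over empty vector alongside it. Subtracting baseline gives 11 divided by 3, or about 3.7, but that is a different measure and the simple ratio is clearer. I'd take HA-Casp8p41 forward, using the same DNA dose and harvest time.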